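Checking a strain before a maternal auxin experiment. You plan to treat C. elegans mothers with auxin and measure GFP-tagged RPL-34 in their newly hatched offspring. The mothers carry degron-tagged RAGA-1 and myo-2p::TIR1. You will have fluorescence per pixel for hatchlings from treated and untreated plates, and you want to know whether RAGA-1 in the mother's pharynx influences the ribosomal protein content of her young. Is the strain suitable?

Assessment. Yes, it is. Driver trouble arises when the degron-tagged protein itself must be lowered in hatchlings by treating their mothers. For RPS-26, sun-1p::TIR1 achieves that and a gld-1p line does not. Your degron is on RAGA-1, which you want removed from the maternal pharynx, and RPL-34 is only the readout. The myo-2p driver acts in the right tissue, and depleting pharyngeal RAGA-1 with it does lower offspring RPL-34. Substituting a germline driver would test a different question.

Procedure.

1. Divide well-fed, age-matched mothers of this strain between auxin plates and untreated plates, keeping food and temperature equal.
2. Collect embryos from both groups at the same maternal age, and hatch them without auxin.
3. Image many larvae just after hatching with identical settings, and calculate background-corrected GFP per pixel.
4. Repeat with independent batches of mothers, and compare treated with untreated offspring within each batch.

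Decision. Keep myo-2p::TIR1, and read a reproducible difference as an effect on the offspring of depleting RAGA-1 in the maternal pharynx.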